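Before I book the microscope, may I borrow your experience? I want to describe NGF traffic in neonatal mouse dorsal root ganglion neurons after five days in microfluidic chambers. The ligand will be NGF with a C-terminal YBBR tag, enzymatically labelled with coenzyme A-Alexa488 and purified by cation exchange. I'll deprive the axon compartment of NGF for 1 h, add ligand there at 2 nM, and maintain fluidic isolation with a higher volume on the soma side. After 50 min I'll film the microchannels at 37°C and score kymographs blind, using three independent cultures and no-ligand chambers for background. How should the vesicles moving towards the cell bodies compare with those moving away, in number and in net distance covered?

I picture the label entering only at the distal axons, where 2 nM NGF is ample to bind TrkA and enter endosomes carried by dynein. At roughly 1 µm/s, these cover several hundred micrometres in about ten minutes, so 50 minutes allows uptake and arrival in the channels. Outward movement must come mostly from brief reversals or returning cargo, since the higher soma volume opposes free ligand reaching the cell bodies.

I do wonder whether negatively charged Alexa488 could alter such a small ligand. However, it adds only around 1 kDa with its linker to each subunit, at a defined C-terminal tag, and cation exchange removes free dye. It might modestly change uptake or detectability, but it sits inside the vesicle, away from the motors. Reversing the directional bias would require wholesale missorting, which is implausible.

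I expect vesicles moving towards the cell bodies to be the clear majority and to cover much greater net distances, often tens of micrometres or the whole field, in runs broken by pauses. Those moving away should be few, mostly covering only a few micrometres net. No-ligand chambers should show almost no comparable tracks. I would book the microscope.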